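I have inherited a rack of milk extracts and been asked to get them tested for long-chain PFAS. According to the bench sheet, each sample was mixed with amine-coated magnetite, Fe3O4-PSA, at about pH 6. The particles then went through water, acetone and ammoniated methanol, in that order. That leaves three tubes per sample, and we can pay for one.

My cartridge habits say to pick the ammoniated methanol, but these particles can give up long-chain PFAS to plain acetone within 30 seconds. The acetone came first, so the last tube probably holds only a remnant and could read falsely negative. I will send the acetone in polypropylene, with no PTFE liners, and store the rest. Direct evidence on this sequence is lacking, so I will also measure each fraction from a spiked control milk, adding labelled standards after elution to keep any losses visible.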